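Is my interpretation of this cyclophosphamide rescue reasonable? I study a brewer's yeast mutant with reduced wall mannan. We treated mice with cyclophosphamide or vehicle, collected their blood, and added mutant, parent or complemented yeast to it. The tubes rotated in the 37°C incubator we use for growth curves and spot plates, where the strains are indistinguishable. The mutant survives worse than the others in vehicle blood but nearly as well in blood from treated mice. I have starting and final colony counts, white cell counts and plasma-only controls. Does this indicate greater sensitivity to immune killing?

Go ahead with the ordinary survival comparison, and read a confirmed rescue as support for greater sensitivity to immune killing.

Cyclophosphamide rescue needs extra care when the yeast is inside the animal. A healthy mouse gets close to 38°C nightly, while a treated one may run about a degree cooler, potentially sparing a heat-sensitive mutant. Your yeast met the blood in a 37°C incubator. The donors' body temperatures never acted on it, and your growth controls already cover the temperature it experienced. Testing warmer cultures or warming the donors is unnecessary.

Start by calculating log10 survival for every tube as log10 of the final count divided by the starting count. Average technical replicates, since the donor mouse is your independent unit.

For each donor, subtract the mutant's log10 survival from the parent's. Compare these differences between vehicle and treated donors with Welch's t test, or fit a strain-by-treatment model with donor as a random effect. Report the change in the gap with a confidence interval. A smaller gap in treated blood shows that the mutant benefits more than the parent does.

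Repeat that comparison with the complemented strain. It should track the parent if the intended mutation is responsible.

Then look at the plasma-only tubes. Similar survival of all strains in plasma from both groups argues against a nutritional difference or drug carryover, and points toward blood cells. Use your white cell counts to confirm that treatment actually reduced those cells.

If everything agrees, state that the mutant is more susceptible to killing in mouse blood ex vivo, consistent with leukocyte activity. Keep the claim to this assay, since it does not identify the responsible cell type or measure persistence in a living mouse.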